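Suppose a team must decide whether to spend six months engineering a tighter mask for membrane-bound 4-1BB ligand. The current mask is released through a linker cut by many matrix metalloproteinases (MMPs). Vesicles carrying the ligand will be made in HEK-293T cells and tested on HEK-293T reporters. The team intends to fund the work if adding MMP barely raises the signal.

**Why could this rule waste six months?**
HEK-293T's own MMPs can activate the ligand almost fully, making a good mask look poor.

**What should be measured first?**
Since results vary between labs, compare undigested activity with equal amounts of unmasked ligand and a length-matched 3C protease linker version. Confirm that digestion gives full activity.

**Which outcome justifies funding?**
Fund it if the 3C version also leaks. If only the MMP version leaks, keep the mask and titrate marimastat. If excessive background persists, produce and assay in cells lacking MMP-2, -11, -15, -16 and -17.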